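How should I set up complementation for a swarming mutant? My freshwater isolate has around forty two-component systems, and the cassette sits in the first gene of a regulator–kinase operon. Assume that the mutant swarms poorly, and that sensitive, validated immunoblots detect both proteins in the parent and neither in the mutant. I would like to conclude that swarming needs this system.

Ordinary complementation will do. Rescue can mislead when a knockout leaves one partner behind, because it restores the pairing as well as the missing function. Your blots show that neither protein remains, so a separate double mutant is unnecessary.

Clone both genes with their native promoter into a plasmid that replicates in your isolate. Compare the complemented mutant with parent and mutant carrying empty vector, maintain selection, and measure before swarms fill the plates. If the operon restores swarming and the vector doesn't, conclude that the system is required under your conditions.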